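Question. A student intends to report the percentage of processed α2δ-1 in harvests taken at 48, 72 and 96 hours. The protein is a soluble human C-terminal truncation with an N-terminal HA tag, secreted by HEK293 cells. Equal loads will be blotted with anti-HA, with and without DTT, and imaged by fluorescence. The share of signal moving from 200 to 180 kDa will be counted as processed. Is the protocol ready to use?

Model answer. The protocol sorts molecules by position alone, using a label that both forms carry. Such a label confirms identity but says nothing about what has been removed. Everything then rests on the assumption that only shortened molecules run faster, which a gel does not guarantee.

HA marks both free α2 and the uncut α2δ chain, and for this construct the assumption fails. Mostly uncleaved protein makes the move to 180 kDa upon reduction, by a mechanism that remains unknown. The student could report nearly complete processing at every harvest when little has occurred.

The protocol needs revision, because even a drop that matches the size of δ is no demonstration that δ has left. The student should probe for the departing end, with a δ-specific antibody or a C-terminally tagged version, and stop the gel while small products remain on it. Tagged δ runs near 25 kDa. A weak band there beneath a strongly labelled main band suggests only slight cleavage.

Purified protein from each harvest should also be weighed by mass spectrometry, reduced and unreduced. Uncleaved samples match within about 0.1 kDa, far short of the 11 kDa plus glycans that δ would take away. Neither test gives an exact fraction, so each harvest should be described as mostly cleaved, mixed or mostly uncleaved.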